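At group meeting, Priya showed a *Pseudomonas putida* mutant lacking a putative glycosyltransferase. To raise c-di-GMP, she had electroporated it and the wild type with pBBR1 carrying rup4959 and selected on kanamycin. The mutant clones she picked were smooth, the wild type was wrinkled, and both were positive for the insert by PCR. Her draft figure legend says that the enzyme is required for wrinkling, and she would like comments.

As written, the legend may blame the chromosome for a defect in the plasmid. PCR detects a fragment and kanamycin selects a marker, but neither demonstrates cyclase activity. Rearrangement of these constructs has been described after electroporation and was not seen after conjugation, although only by one group and at an unknown frequency.

Priya should first extract the plasmid and compare its full sequence with the stock. She should then grow the mutant without kanamycin, find sensitive colonies and confirm plasmid loss by extraction.

The decisive step is reintroduction by triparental mating, which should also be her default from now on. The cured strain, *E. coli* donor and pRK600 helper (0.75 mL each) are washed, concentrated to 50 µL and left on a filter on LB agar overnight at 30°C. Nitrofurantoin at 100 µg/mL with kanamycin at 25 µg/mL then selects exconjugants. At least 50 need streaking and stereomicroscope inspection after 48 hours.

Uniform wrinkling would implicate her earlier plasmid. Continued smoothness would point to the chromosome, and successful complementation would then justify the legend.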